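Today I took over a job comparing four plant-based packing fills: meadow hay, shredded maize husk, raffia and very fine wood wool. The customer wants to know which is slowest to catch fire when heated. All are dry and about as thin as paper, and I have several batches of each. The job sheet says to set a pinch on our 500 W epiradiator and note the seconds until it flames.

Will there be any seconds to note? Fine grass can light instantly on a disc of that power, and these fills are similarly thin. I could finish with four columns of zeros, which no amount of repetition would separate.

So my first task is to slow the heating. I will mount a 2-mm wire screen about 1 cm clear of the disc and use a thermocouple to check for 370–400 °C on the empty screen, with vertical airflow held at 0.1 m/s. The pinch becomes 0.2 g, snipped into 2-cm strands.

Grass should take around 1–4 seconds that way. The basis for these settings is narrow, and I cannot assume they suit wood wool, so I will try each fill first. An immediate flame means moving the screen up, while smouldering alone means moving it down. After that, one height serves for everything.

I will count frames from loading to flame at 25 per second, and let the pilot scatter determine replication. My report will cover ignition delay only, which cannot tell the customer how long a packed carton would burn.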